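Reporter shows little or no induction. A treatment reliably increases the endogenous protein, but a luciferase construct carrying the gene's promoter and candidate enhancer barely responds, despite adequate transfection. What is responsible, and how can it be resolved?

Most likely the construct lacks the responsive element, or the treatment raises the protein without increasing transcription. To separate these, measure endogenous mRNA and pre-mRNA at about 0, 1, 4, 8 and 24 hours, using intronic primers, DNase and no-RT controls for the pre-mRNA.

- If pre-mRNA rises, the reporter is probably missing sequence or chromatin context. Use ATAC-seq or H3K27ac data from treated cells to choose other regions. If those fail too, try an integrated reporter, or CRISPRi against the candidates at the native locus.
- If only mature mRNA rises, suspect stabilisation. Measure its decay after actinomycin D, and put the gene's 3′UTR behind luciferase. If decay is unchanged and the gene has alternative 3′UTRs, check whether treatment favours the short isoform. The enhancer might improve cleavage at a weak proximal poly(A) site, which the usual, already efficient SV40 site would hide. To test this, replace SV40 with about 100 bp around the proximal site and compare both versions, with and without enhancer and treatment.
- If neither rises, look at protein stability with a cycloheximide chase, then at translation with UTR reporters or polysome profiling.

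Alongside this, run a known responsive reporter for the pathway, since transfection itself can blunt or preactivate a response. Inspect the raw firefly and Renilla values too, because a treatment that induces the normaliser hides real induction. If basal activity is already high, try five to ten times less reporter DNA, and use destabilised luciferase for a brief response.

If you mainly need a readout of induction, a HiBiT knock-in reports the endogenous protein whatever the mechanism.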